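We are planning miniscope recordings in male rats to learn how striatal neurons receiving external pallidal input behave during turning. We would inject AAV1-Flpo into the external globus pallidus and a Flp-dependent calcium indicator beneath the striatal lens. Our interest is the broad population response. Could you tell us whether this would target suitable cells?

At 7 × 10^12 vg/mL, that injection labels matrix neurons almost exclusively. The pattern echoes pallidal boutons, so the massive striatal projection back is no reason to abandon it.

Experience differs across labs, so do histology before implanting lenses. Compare indicator-positive cells per unit area in matrix and striosomes with anterogradely labeled boutons and retrograde FluoroGold labeling in separate rats. Agreement with boutons still allows selective retrograde uptake. If your cells resemble the FluoroGold map, change the targeting. If they resemble the boutons, record them as putative recipients.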